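A slow response and an absent one look the same to anyone who stops watching early. I have been reading about two examples.

Blood-brain barrier layers grown from mouse stem cells need about a week to seal, for unknown reasons. Many human versions are tightest after two days, so on the human timetable a perfectly capable mouse culture seems leaky.

Nematodes missing a brake on sensory signalling avoid quinine poorly just after leaving food, then become hypersensitive. Those missing two brakes switch later, and can seem insensitive if tested alongside the others. Both verdicts come from a quicker case's clock.

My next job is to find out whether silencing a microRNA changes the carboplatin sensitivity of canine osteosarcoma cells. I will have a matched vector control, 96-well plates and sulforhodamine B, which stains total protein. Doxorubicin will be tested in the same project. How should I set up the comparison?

I too must pick a moment to score something gradual, and whatever is unfinished by then will count as not happening. My late responders would be the sensitive cells, which probably sit arrested for days after carboplatin, staining like survivors. Both lines could look alike, and I would dismiss a real effect.

In ovarian cancer cells, carboplatin curves that overlap at 72 hours can hide substantial resistance. The evidence is narrow, so for dog cells this is a suspicion to check. I will run 72-hour and 120-hour exposures side by side in three independent experiments, trying 2,500 to 5,000 cells per well so that untreated cultures keep growing. I will add lower doses and compare IC50 ratios at each time. Even with tight replicates and a doxorubicin shift, I won't call carboplatin sensitivity unchanged without the later curves.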